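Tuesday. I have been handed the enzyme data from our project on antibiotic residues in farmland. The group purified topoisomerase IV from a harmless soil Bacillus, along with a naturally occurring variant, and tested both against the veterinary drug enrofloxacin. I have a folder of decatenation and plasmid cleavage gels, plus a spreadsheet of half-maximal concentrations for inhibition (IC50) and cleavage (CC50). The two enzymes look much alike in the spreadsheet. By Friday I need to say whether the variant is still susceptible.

Most people would start by dividing the variant's IC50 and CC50 by the wild-type values and, finding no increase, write "sensitive". I cannot justify that. Enrofloxacin poisons the enzyme by holding it on broken DNA, and neither column tells me how much it holds there. The variant could be inhibited normally and reach half of an almost negligible cleavage maximum at a low dose. For now my entry reads "potency retained, classification undetermined".

What I need is the height of each curve, so I will work from the gels. First I will check that the reactions had equal enzyme and DNA concentrations and that the top doses reached saturation. I also need the drug-free decatenation lanes, since a weak preparation would give little cleavage for an uninteresting reason.

Then I will measure the linear band as a percentage of input plasmid in every lane. I must not scale each series to its own strongest band, or the comparison disappears. Each enzyme gets its own no-drug baseline, because background cleavage can be a tenth or more of the DNA and could pass for a response.

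My fit will be cleavage = baseline + A × c^h / (CC50^h + c^h), with c for enrofloxacin concentration, h for Hill slope, and A for net maximal cleavage. I will lead the report with A(variant)/A(wild type) and its uncertainty across replicates. If the variant's curve is nearly flat, I will put no weight on its CC50.

I will write "sensitive" only if height and potency both hold up. A plateau around fivefold lower or worse, or a markedly higher CC50, would support biochemical resistance. A smaller plateau loss goes down as a partial response. That boundary is only a rough guide drawn from few variants, so I will suggest comparing otherwise identical cells. I should warn the group that sensitive gyrase could keep those cells susceptible even if this enzyme is resistant.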